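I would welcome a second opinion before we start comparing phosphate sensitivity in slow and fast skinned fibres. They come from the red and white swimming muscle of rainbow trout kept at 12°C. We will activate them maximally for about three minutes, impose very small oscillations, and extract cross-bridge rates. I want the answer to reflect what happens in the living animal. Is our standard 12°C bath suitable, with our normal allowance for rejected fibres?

Testing cool is customary, but it can misrepresent muscle that normally works warm. For human MHC I and IIA fibres, it is often avoidable, since glutaraldehyde-fixed ends, a first activation at 15°C and tiny oscillations appear to permit three minutes at 37°C with few losses. Your trout live at 12°C, however, so your bath is already physiological. Go ahead at that temperature. Randomise solution order, check tension around each sweep, and divide your target count by the fraction you normally retain from each trout muscle.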